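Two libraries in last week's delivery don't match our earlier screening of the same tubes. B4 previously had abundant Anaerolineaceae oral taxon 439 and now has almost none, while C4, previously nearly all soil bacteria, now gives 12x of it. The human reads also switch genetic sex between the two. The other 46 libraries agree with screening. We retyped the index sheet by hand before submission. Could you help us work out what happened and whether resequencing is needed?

B4 and C4 were almost certainly swapped, most likely when the index sheet was retyped. Both the microbes and the human sex changed places, which contamination or index hopping wouldn't produce. You probably don't need to resequence.

Compare the submitted i7 and i5 entries for both libraries with your original indexing record and the screening sheet, and confirm that the facility used the sheet you sent. If the entries are transposed, correct them and demultiplex again, or relabel the FASTQs and read groups. Proofread the other 46 rows too, since swaps between similar samples could go unnoticed.

If the sheets agree and these are the same indexed libraries you screened, look for a file renaming error, using the indexes in the FASTQ headers. If they were rebuilt or indexed afresh, suspect a tube or primer swap, especially as B4 and C4 would be neighbouring wells.

To confirm identity, compare each with both screening datasets using mitochondrial haplotypes, fragment lengths and damage profiles. A clean reciprocal match justifies relabelling. Only if they look mixed or remain ambiguous would I make fresh libraries from the extracts and screen them shallowly. You might also want a top-up if the two were pooled for different depths and the real B4 fell short.

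Record the correction, redo anything merged with screening data, and export future index sheets directly from your lab record.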